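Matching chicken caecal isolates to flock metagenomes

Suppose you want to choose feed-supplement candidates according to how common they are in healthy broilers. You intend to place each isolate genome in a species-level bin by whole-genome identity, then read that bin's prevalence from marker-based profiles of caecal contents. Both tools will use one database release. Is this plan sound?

**Risk:** A common organism could look absent. With human gut isolates, limited evidence shows that profilers can consistently file one bin's genomes under another, despite matching releases. For chickens, that is a possibility to test.

**Test:** Simulate reads from a few genomes in each bin and from any that miss your identity cutoff. Process each separately, exactly like the flock samples.

**Action:** Relabelling is workable, though not shown to improve candidate selection. Where a bin's genomes all return the same different label, adopt it. Give cutoff failures their reported labels too, and only then read prevalence.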